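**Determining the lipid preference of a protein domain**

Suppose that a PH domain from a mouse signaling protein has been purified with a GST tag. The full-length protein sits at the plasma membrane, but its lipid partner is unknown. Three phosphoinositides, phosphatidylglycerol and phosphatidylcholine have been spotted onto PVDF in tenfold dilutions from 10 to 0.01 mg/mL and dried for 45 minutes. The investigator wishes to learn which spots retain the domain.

Place the dried membrane directly into fresh blocking buffer that already contains the test protein. Use 1–5 µg/mL protein in PBST (PBS with 0.1% Tween 20) containing 3% BSA or 5% skimmed milk, and rock for 1.5 hours at room temperature.

The western blot habit of blocking in advance can make a true ligand look weak or inactive. One unproven explanation is that head groups, which project less than about 1.5 nm, disappear beneath the blocking proteins. When both arrive together, the domain can compete for its lipid while the far more abundant blocker coats the membrane.

Next, apply anti-GST and then HRP-conjugated secondary antibody, each for one hour in blocking buffer. Wash four times for 10 minutes in PBST after the protein and after each antibody, and record unsaturated chemiluminescence.

Include solvent, nonbinding lipid, GST-only and known-binder controls, and confirm new interactions by microscale thermophoresis or liposome sedimentation. The benefit rests on limited, mostly qualitative evidence. To assess it, process replicate strips in both orders with identical protein incubation times and a shared exposure.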